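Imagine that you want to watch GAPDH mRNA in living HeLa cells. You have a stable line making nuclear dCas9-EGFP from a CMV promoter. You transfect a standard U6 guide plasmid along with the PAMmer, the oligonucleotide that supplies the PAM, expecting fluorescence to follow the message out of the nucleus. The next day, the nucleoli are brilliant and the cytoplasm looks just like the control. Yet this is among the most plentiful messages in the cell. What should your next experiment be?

Give the cells more guide. One U6 cassette can fall far behind CMV-driven dCas9, and those bright nucleoli probably hold unloaded protein. Neither abundant target nor a different spacer fixes that imbalance. Put three to six cassettes on one plasmid, each with its own U6 promoter, the same spacer, a scaffold and a terminator. If you can, also turn dCas9 down with an inducible promoter, since surplus protein adds background. The evidence comes mainly from abundant transcripts in U2OS cells, so compare one, three and six copies in yours, looking for dimmer nucleoli and brighter cytoplasm.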